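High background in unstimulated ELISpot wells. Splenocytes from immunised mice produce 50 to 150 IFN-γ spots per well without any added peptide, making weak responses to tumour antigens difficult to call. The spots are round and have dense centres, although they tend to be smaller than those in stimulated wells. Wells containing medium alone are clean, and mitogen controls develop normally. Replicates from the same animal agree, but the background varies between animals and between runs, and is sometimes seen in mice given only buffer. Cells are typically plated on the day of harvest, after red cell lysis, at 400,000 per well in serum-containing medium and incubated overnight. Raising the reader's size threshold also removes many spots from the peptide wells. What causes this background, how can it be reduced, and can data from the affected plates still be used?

This is most likely real IFN-γ secretion by cells activated in the mouse or during preparation, often NK cells. Dense, round spots and clean medium wells argue against reagent artefacts, and background in buffer controls means the vaccine isn't the whole explanation.

Variation between animals points first to inflammation from fight wounds, infection or tumours. Check health records and whether background tracks with cage or spleen size. Recent vaccination can add to it, so try harvesting a week later. Variation between runs suggests stimulatory serum or handling stress. Use one pretested, heat-inactivated serum lot or serum-free ELISpot medium, process spleens promptly, limit lysis to one or two minutes, wash twice and strain out clumps. Crowding amplifies the background, so try 200,000 to 250,000 cells per well, with extra replicates for weak responses.

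To separate these causes, split cells from three or four mice between current and serum-free medium, plated immediately or after a two to four hour rest and wash. Include a known peptide response to check that the signal survives. Improvement with new medium implicates serum, while animals that stay high throughout suggest activation in vivo. If it persists, identify the source by NK depletion or intracellular staining. The fallback is purified T cells with naive antigen-presenting cells. Always match DMSO in the unstimulated wells.

Most existing data should be usable. Keep the same reader settings across groups, without raising the size threshold, and subtract each animal's own mean background. Apply one positivity rule throughout, such as at least twice background and at least 20 extra spots per well, or a distribution-free resampling test if you have triplicates or more. Compare groups using all the net values, including negative ones, account for run, and report the backgrounds too. Strong responses will stand, but 20 extra spots over a background of 150 is inconclusive and needs repeating.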